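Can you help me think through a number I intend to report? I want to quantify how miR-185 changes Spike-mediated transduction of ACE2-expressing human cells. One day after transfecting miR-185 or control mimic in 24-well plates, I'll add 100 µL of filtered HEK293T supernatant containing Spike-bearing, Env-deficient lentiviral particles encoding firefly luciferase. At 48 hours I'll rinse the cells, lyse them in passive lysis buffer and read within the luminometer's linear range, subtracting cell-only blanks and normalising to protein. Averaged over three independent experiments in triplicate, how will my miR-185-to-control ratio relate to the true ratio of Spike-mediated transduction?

Your ratio should be a good estimate of the true ratio of Spike-mediated transduction, with ordinary experimental scatter and little systematic bias.

Cell-only blanks don't remove signal arriving with the inoculum, so it is worth sizing up luciferase carried over from the producer cells and particles taken up without Spike. Free enzyme is largely removed when you discard the medium and rinse. Firefly luciferase also loses activity over hours at 37 °C, so little of what sticks to or enters cells will survive to 48 hours. Particles without a working fusion protein can be endocytosed, but very rarely deliver their genome to the cytoplasm. Meanwhile, transduced ACE2-expressing cells keep making new enzyme, typically giving signals orders of magnitude above these sources.

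As a rough illustration, if the leftover background were 1% of the true control signal in both groups, a true ratio of 0.50 would read as 51/101, or 0.505. That shift is far smaller than the variation between transfections.

Both groups receive the same inoculum, the readings are in the linear range, and protein normalisation accounts for differences in the amount of cell material. Average the triplicates, calculate a ratio within each experiment, and report the geometric mean of the three ratios with its uncertainty, using n = 3. You can describe it as Spike-mediated transduction, measured by luciferase, relative to control mimic.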